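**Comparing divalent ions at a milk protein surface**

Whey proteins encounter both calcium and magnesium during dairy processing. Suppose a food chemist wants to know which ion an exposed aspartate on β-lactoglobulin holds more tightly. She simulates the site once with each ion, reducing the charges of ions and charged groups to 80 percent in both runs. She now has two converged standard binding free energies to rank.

Before ranking the ions, calibrate each against acetate. A shared charge factor of 0.8 can leave calcium too weakly bound, giving magnesium an artificial lead of roughly 3 kJ/mol. Begin with 0.85 for calcium and its partner, and 0.80 for magnesium and its partner, keeping each system neutral. Adjust each factor until the standard acetate binding free energy falls within the experimental range. Then repeat the protein calculation, accepting only selectivity clearly beyond acetate's. Support for 0.85 is limited to acetate, so verify it with your own water model and ion parameters.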